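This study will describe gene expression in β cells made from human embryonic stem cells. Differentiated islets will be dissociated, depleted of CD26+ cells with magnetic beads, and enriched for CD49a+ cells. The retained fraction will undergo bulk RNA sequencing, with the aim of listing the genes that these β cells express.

Insulin-negative δ cells can accompany β cells through this sort, forming roughly a sixth of the fraction and contributing their RNA. Staining insulin with glucagon or SLC18A1 leaves them unidentified. Because results differ between labs, we will stain our own sorted and unsorted cells for insulin, somatostatin and nuclei before sequencing, with a no-primary control. We will count somatostatin-only cells among several hundred nuclei. If they are evident before sorting but rare afterwards, we will proceed as planned. If they are numerous enough to affect the profile, we will report their share and describe the libraries as β-enriched.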